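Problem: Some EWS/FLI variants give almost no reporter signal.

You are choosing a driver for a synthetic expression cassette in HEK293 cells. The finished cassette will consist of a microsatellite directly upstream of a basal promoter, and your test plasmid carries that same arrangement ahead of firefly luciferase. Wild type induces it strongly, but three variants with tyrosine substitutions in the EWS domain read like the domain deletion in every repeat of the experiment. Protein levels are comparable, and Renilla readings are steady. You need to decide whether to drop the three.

Action: Drop them as drivers for this cassette.

A low reading on an isolated repeat becomes misleading when it is used to judge what a mutant can do at natural genes. An EWS-domain mutant can look nearly dead there, match wild type when the repeat sits in its native promoter, and regulate some of its endogenous targets. A screen for general loss of function therefore needs a native-promoter reporter too.

Your finished cassette, however, has the same repeat and basal promoter as your test plasmid. There is no native flanking DNA in either, so the assay already measures the activity you need. A variant that worked only at a natural promoter would still be a poor driver.

Finish the usual analysis. Divide each firefly/Renilla ratio by the empty-vector ratio to obtain fold induction, F. Rank the variants by (F_variant − 1)/(F_wild-type − 1), and reject those within the replicate range of the deletion control. Record the three as unable to drive this cassette, and continue with the strongest performers.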